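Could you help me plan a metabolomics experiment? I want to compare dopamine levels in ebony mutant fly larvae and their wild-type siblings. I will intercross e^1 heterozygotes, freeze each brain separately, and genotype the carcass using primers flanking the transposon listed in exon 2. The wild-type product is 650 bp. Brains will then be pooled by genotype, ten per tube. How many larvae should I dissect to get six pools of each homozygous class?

Change the allele first. Stocks of e^1 can give wild-type-sized products across that site, so your pools would probably mix genotypes. Results vary between laboratories, so check your dark homozygous adults: a 650 bp band rules out the assay.

Use e^11, which has a roughly 500 bp deletion and no detectable Ebony protein despite elevated mRNA. Locate the deletion, flank it with primers, and confirm that known heterozygotes give both bands. Each homozygous class is a quarter of the offspring, so dissect about 300 larvae to obtain 60 of each with some margin.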